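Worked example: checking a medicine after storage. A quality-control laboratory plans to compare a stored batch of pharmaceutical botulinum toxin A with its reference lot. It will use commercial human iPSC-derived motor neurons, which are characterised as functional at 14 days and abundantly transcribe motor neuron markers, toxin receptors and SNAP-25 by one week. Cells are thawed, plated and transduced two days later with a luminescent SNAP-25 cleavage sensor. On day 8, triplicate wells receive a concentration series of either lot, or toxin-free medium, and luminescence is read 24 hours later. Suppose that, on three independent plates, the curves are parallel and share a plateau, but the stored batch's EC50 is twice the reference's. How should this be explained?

Your comparison depends on whether anything besides active toxin could shift one curve relative to the other. The neurons are younger than their characterised functional age, and transcripts alone do not prove full uptake capacity. However, your complete concentration responses show that they respond. Immaturity, like any effect of thawing or transduction, could change absolute sensitivity, but both lots meet the same cells on each plate, so it should cancel in the EC50 ratio.

The formulation also deserves a look. Pharmaceutical vials contain very little toxin relative to albumin and salt or sugar, which could affect cells or luminescence at the highest doses, and plain medium does not control for that. However, lots of the same product, reconstituted alike, deliver the same excipients at each nominal dose. An excipient-driven signal would tend to make the curves coincide, and would hardly produce a clean twofold shift with unchanged slope and plateau.

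Adsorption to tubes and tips could remove toxin, but carrier protein limits this, and identical handling would have to lose half of one lot selectively on three occasions. That is unlikely.

The best explanation is that your stored batch has about 50% of the reference's potency in this assay, behaving like a twofold dilution of the same active material. Report that relative potency with its confidence interval against your specification. If the batch matched the reference at release, this indicates loss during storage, although the curves cannot distinguish among aggregation, loss to the vial and damage to binding, translocation or protease function.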